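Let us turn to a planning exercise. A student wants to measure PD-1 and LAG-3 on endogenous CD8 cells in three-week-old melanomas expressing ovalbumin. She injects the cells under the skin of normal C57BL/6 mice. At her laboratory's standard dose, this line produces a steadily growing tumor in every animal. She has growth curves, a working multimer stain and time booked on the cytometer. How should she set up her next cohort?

She should implant exactly as her laboratory always has.

Some of you heard ovalbumin and thought of rejection. That problem arises when a strong antigen provokes an early CD8 response that stalls or clears grafts, leaving too few tumors to study. In that case, one intraperitoneal injection of 200 µg of anti-CD8 at implantation can rescue the cohort. The cells return by roughly three weeks, fill the tumor and carry exhaustion markers.

But recall her growth curves. Every animal develops a progressing tumor, so she has no losses to prevent. Depletion would only disturb the cells she wants to describe. Blocking that early response can even prevent later cures with radiation plus anti-CTLA4, although beginning that therapy three weeks after depletion remains untested. This is why people who deplete before immunotherapy need undepleted treated controls and a CD103 stain.

Our student can inject her standard dose, follow growth and harvest on schedule. She should count CD8 cells per gram, run her panel and measure peptide-stimulated interferon gamma before claiming any loss of function.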